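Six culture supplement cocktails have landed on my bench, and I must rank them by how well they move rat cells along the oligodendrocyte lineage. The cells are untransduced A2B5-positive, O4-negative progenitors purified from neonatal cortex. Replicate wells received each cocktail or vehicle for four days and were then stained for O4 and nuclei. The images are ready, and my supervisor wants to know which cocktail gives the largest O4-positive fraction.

I know of one setting where O4 gives a poor ranking. When adipose stromal cells are made to express Sox10, that factor alone induces O4 and proliferation without full conversion. There I would wait at least three to four weeks and count small, branched cells with myelin-associated glycoprotein, since those starting cells already show MBP, MOG, CNPase and O1.

These wells, however, contain cortical progenitors with no introduced transcription factor. They already belong to the lineage, and gaining O4 is a normal step in their development that can happen within days. The usual readout answers the question.

I'll set one staining threshold from a control without primary antibody and apply it to every image, with the conditions masked. For each well I'll calculate 100 × O4-positive cells / intact nuclei, then average the replicates and compare each cocktail with vehicle. I'll report the spread and the total cell counts, so that a supplement which kills cells doesn't look falsely effective. Then I'll send the day-four ranking as requested.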